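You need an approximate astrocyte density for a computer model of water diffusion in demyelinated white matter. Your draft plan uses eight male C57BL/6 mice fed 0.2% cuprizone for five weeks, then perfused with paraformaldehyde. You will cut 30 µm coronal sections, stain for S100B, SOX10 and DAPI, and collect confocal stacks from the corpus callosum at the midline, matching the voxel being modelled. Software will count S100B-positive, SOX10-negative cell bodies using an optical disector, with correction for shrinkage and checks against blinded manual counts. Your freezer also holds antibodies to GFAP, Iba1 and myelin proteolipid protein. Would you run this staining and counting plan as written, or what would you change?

The count is useful only if an S100B-positive, SOX10-negative cell body is nearly always an astrocyte, so the first matter is what else could look like one. In the corpus callosum the strongest candidate is the oligodendrocyte lineage, parts of which express S100B. After five weeks of cuprizone, mature oligodendrocytes are depleted but precursors are plentiful, and they could inflate an S100B count considerably. Both precursors and mature cells carry nuclear SOX10, however, so the plan already removes them.

Microglia and macrophages also crowd the lesion and might contain engulfed S100B-positive material. That would tend to appear as puncta, whereas an astrocyte has a filled cell body around its DAPI-stained nucleus. The blinded manual counts should reveal whether the software confuses the two, and a few residual errors would hardly move an approximate density. Iba1 therefore adds little. Ependymal cells also express S100B, but form a recognisable lining outside the callosal tissue.

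Astrocytes could instead be missed, although reactive astrocytes generally retain strong S100B. GFAP would mainly label their enlarged, overlapping processes, making individual cells harder to assign. Hypertrophy itself does not bias a disector, which counts each cell once regardless of size. Sections cut at 30 µm ordinarily leave enough depth for this, and shrinkage is being corrected.

Finally, the density could be accurate yet describe the wrong tissue. Cuprizone damage varies along the callosum, but sampling is matched to the modelled voxel, and five weeks at 0.2% in male C57BL/6 mice is a standard regimen for marked demyelination. Proteolipid protein staining would describe the lesion without improving the count. Eight animals are enough for an approximate mean and its spread.

Run the staining and counting plan as written. It is very likely to give an astrocyte density accurate enough for the diffusion model, and none of the freezer antibodies needs to be added.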